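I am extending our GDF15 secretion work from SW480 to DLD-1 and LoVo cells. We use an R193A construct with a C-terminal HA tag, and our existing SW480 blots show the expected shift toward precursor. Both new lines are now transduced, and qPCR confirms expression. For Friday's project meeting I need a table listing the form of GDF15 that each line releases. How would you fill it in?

Entering "precursor only" throughout could overlook mature protein, because each line has its own proteases. R193A works in SW480 yet still gives mature-sized GDF15 in Caco-2, perhaps through an untested motif at residues 209–212.

Leave DLD-1 and LoVo undetermined for now. Mark potential backup sites, two arginines separated by two residues, across the full precursor. Probe reduced conditioned medium for HA, using vector, wild type and mutant in all three lines. Enter mature signal divided by mature plus precursor signal, and reserve "uncleaved" for hosts with negligible mature product.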